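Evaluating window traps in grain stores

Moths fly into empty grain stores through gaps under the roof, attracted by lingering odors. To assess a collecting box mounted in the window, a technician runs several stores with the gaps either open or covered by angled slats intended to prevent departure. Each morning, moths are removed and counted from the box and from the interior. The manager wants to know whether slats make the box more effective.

The percentage of moths found in the box cannot settle this question. Slats may exclude moths as well as retain them, and the percentage grows whenever the interior count declines faster than the box count. A box can thus appear about 20 points better while collecting no more than before.

The analysis begins with three quantities per store-night: the box count B, the interior count I, and B+I. Each is expressed as a slatted-to-open ratio with a confidence interval, accounting for store and date. The ratio for B measures the change in capture. For pooled data, dividing it by the ratio for I yields the percentage's odds ratio.

A mechanism is considered only afterward. A larger B with a sustained total is consistent with moths being redirected. A steady or smaller B with a reduced I means that the percentage rose because fewer moths were found inside, possibly through exclusion.

Support for this effect comes from mosquito work and is limited and inconsistent. Readers should verify it in their own stores, ideally by observing entry directly.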